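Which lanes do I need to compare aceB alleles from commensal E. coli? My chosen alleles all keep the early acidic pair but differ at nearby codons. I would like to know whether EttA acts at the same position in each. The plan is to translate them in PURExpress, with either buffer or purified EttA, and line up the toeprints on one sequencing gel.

You need an ATPase-deficient EttA-EQ2 lane for every allele. In this system, the aceB site gives no toeprint with buffer or with active EttA, even though the factor raises protein output. Your gel could make every allele look unregulated. EQ2 brings out the missing band.

Make a partner for each allele in which both acidic residues become Asn or Gln. Give each template three treatments: buffer, 5 µM active EttA and 5 µM EQ2. Use the ΔRibosome kit with 2 µM EttA-free ribosomes and 1 µM mRNA, and incubate for 15 minutes at 37 °C before primer extension.

The partners matter because EQ2 also catches ribosomes at initiation, whether the pair is there or not. A thiostrepton lane will mark that position. The band you want is present on the native allele and gone from its partner, and it may map one codon to the side of the pair.

Put reference aceB on the gel as a positive control, measure each allele's reporter response, and compare positions using the native-only EQ2 bands.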